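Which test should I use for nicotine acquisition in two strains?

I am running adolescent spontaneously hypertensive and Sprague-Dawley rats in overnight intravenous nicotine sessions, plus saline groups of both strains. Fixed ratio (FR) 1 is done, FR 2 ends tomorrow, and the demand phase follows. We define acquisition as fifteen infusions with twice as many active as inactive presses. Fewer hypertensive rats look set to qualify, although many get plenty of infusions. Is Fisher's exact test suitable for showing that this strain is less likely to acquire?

Fisher's test is fine, but tomorrow's counts mainly tell you who acquired early. At FR 2, a rat hammering both levers still gets lots of nicotine, and it may become selective only at steeper ratios. Removing those animals can overstate your strain effect.

Check patency, exclude bad catheters, and send the high-intake rats that miss 2:1 into the demand phase with your qualifiers. Decide on a window beforehand, such as three consecutive sessions. Any that average 2:1 over it are late acquirers, and their demand data count. Don't retest intake there, as it naturally declines with price. Low takers and rats that never discriminate remain non-acquirers.

Also, abandon the fifteen-infusion cutoff, since saline rats can exceed that overnight. Compare each rat's rolling three-session training average with its own strain's upper 95% saline confidence limit for those sessions: mean + t × SD/√n (n controls, n − 1 degrees of freedom).

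Show the FR 1, FR 2 and final proportions together. The evidence behind this is modest, so check whether including late acquirers changes your demand estimates. If the gap loses significance, that doesn't establish that the strains are equivalent.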